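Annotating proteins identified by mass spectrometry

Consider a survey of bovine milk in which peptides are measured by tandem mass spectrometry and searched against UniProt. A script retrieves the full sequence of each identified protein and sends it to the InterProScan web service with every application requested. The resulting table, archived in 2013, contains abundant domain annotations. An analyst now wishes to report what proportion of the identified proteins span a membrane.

Identification by database search makes every submitted sequence an exact UniProt match. Around 2013, the service could silently omit transmembrane predictions for such queries, probably because it returned stored matches that excluded licensed programs. Requesting every application did not ensure that each ran. Counting helices in this table could therefore miss even proteins that cross the membrane many times.

Retain the domain annotations, but treat missing helices and signal peptides as undetermined. Run TMHMM and SignalP directly on the full database sequences. Check that their termini are complete, and exclude helices explained by cleaved signal peptides. Then divide the number of proteins with a remaining helix by the number successfully classified, reporting unresolved entries separately.

InterProScan can also be used if precalculated lookup is disabled and the predictors are installed. Where lookup cannot be disabled, make one recorded conservative substitution in a working copy, avoiding termini, hydrophobic segments and catalytic motifs.

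The omission rests on limited observation, and versions may differ. Submit a known UniProt membrane protein with and without a substitution. If only the edited copy shows helices, the workaround is needed.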